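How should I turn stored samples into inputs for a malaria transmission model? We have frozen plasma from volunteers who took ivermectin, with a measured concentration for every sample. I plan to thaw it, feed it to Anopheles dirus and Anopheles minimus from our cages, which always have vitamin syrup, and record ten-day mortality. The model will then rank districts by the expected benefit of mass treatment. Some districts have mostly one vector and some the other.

Put red cells back first, or your ranking could be wrong. Compared with whole blood at the same drug level, plasma kills too many An. minimus and too few An. dirus. Your model would favor An. minimus districts artificially, and drug-free controls would look normal.

1. Mix thawed plasma with fresh, compatible red cells to a hematocrit of about 0.45.
2. Use meal concentration = plasma concentration × (1 − hematocrit). Plasma at 20 ng/mL thus makes an 11 ng/mL meal.
3. In each species, compare this mixture with spiked fresh blood at matched concentrations that kill only some females. Their equivalence is unproven, and agreement in one vector does not settle the other.

Also take the syrup away earlier, because extended use makes An. dirus harder to kill and would penalize its districts again. Supply 5% multivitamin syrup plus 5% sucrose during the first 48 hours of adult life, and 10% sucrose afterward. This seems to reduce background deaths with little LC50 distortion. Support is limited, so verify both against a sugar-only batch before running the model.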